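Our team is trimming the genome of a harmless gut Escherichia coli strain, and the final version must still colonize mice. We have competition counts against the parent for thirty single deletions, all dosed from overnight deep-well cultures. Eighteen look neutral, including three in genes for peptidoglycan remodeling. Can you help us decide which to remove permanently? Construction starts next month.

A quick ranking would mark those three wall genes as expendable, yet stationary cells can hide shape defects that severely hamper growing inocula. How often this happens is unknown, so hold those three back and check.

Examine each mutant microscopically in both phases. Compete it against the parent once with both strains exponential and once with both stationary, matching viable doses. Divide recovered mutant-to-parent ratios by the corresponding plated input ratios, and compare log values between arms. Shortlist deletions whose indices stay near one in both, and keep any gene needed in either.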